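Dear Mira,

Anyone blotting for a kinase would assume that an inhibitor leaves its amount alone. Yet CHIR99021 can lower total GSK3β, for unknown reasons. The ratio of phosphorylated to total protein can then climb with no gain in the phosphorylated form.

Chemists who detect chlorine using lead-containing ions have similar trouble. Phosphorus depletes those ions more than it lowers the chlorine signal, probably because the products still react, so dividing by them overestimates chlorine. In both cases, the yardstick moves more than the thing measured.

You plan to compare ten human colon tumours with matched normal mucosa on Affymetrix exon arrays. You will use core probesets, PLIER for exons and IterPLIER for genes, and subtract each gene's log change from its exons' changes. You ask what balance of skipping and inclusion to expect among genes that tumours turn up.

Your gene estimate is a yardstick too, like the total kinase or the lead ions, and its excess movement will appear in the answer with the sign reversed. IterPLIER is known to give larger changes than PLIER does for exons. Expect around nine in ten significant exons in those genes to look skipped, with apparent inclusion dominating in down-regulated genes. You would be reporting expression as splicing.

Unlike the chemists, you can remove the mismatch by recalculating. Summarise both exons and genes with RMA, then plot the splicing index against gene fold change. Look for a correlation near zero, and a split between skipping and inclusion no more lopsided than about 70:30 in either class of gene.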